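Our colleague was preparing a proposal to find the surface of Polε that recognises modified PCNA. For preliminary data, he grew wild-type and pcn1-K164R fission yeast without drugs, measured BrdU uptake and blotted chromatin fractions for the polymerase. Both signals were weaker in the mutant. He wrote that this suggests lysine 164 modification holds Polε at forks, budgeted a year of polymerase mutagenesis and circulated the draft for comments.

The mutagenesis should wait, because it may be pursuing an interaction that does not exist. Polε binding is not detectably reduced by removing either the ubiquitin ligase Rad18 or the SUMO ligase Pli1, and bulk synthesis is close to normal without Rad18. His two observations are best explained by the arginine substitution compromising PCNA. Even "suggests" goes too far. The sentence should read, "K164R impairs replication and is probably a hypomorphic allele."

Not every laboratory agrees, and single deletions leave redundant modifications possible, so he should repeat both assays with rad18Δ, pli1Δ and rad18Δ K164R alongside. He should distinguish starting S phase late from moving through it slowly. Ubiquitylation earns the credit only where rad18Δ and K164R show the same defect and combining them adds nothing.

A sounder proposal would centre on rad18Δ and examine delayed late regions at matched overall replication, diminished chromatin PCNA in late S phase and excess single-stranded gaps. These point towards Polδ completing Okazaki fragments, although he should present that as a model.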